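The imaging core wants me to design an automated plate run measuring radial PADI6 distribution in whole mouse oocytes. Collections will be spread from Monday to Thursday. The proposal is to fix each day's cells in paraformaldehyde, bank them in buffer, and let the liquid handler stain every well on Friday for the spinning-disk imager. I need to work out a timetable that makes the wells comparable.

The banking worries me most. Even one night in buffer before staining can give PADI6 a false peripheral ring, as overnight primary does, and the software would score that as biology. A short incubation on Friday would come too late.

Labs don't all get this result, so I'll check on our platform by dividing Monday's cells among immediate, next-day and overnight staining, with exposure held constant. I'm booking the handler for every collection day, so that freshly fixed oocytes get one hour of primary at room temperature and are finished by evening.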